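A hasty reader, seeing that people's average clock readings for a key press and a later tone shift toward each other, concludes that the events always feel slightly closer. Yet occasionally reporting the wrong event gives the same average. A few large displacements pass for a small, universal one.

Cell extracts can mislead too. Kidney cells without Rac1 overactivate the contraction regulator RhoA in the phase before division, but cells in other phases dilute the excess until it seems negligible. Neither average reveals that something big is happening in a minority. Bear that in mind when using our screening service.

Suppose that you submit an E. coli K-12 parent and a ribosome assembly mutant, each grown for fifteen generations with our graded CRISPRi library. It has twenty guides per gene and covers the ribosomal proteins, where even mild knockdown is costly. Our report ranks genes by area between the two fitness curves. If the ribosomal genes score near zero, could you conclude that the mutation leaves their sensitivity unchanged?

Here the minority is the weakest guides, and the diluting majority is all the stronger ones, which take both strains to the fitness floor. A gene that is already very sensitive can become more so while its area hardly moves, so you could be dismissing a real interaction. Unlike the mistaken clock readings, this minority carries the effect you want. Like the cells about to divide, it needs its own measurement.

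Before concluding anything, ask us for the difference in fitted fitness at zero predicted strength, for every gene. Report hits from either score, adjusting for false discoveries across both sets of tests, and never make weak-end hits pass an area cutoff. Check that several weak guides agree and have counts above the detection limit. If even these saturate in both strains, send an earlier timepoint or list the gene as unresolved.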